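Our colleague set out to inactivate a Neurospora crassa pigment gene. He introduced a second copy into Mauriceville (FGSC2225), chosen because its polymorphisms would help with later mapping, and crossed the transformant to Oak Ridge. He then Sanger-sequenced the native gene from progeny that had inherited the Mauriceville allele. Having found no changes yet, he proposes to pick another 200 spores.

Repeat-induced point mutation (RIP) acts before the parental nuclei fuse, so the competence of the duplication's carrier matters. Mauriceville is a largely RIP-deficient rid mutant, and a proficient mate is unlikely to compensate. Further picking will probably yield little.

He should cross the duplication into a proven proficient background, select progeny carrying both copies and functional rid, and cross those again.

The effect on engineered duplications is inferred from native repeats. He can check it by sequencing the same amplicon in progeny from the old and new carriers.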